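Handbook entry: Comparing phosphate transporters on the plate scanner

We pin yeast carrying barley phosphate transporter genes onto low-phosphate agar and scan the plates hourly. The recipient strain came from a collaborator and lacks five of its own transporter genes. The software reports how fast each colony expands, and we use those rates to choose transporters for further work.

1. First pin the wild-type parent, the recipient with empty vector, and the recipient with its main native transporter. Successive deletions can leave damage that holds good and mediocre transporters to one expansion rate.
2. Divide the native rescue's rate by the wild type's. Comparing candidates with the rescue alone hides a limit they all share.
3. If the ratio is low and unlike transporters cluster, remake the necessary deletions with Cas9 in a healthy parent, because the damage may lie anywhere.
4. Repeat the controls and pin every candidate again, since the earlier order may be noise.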